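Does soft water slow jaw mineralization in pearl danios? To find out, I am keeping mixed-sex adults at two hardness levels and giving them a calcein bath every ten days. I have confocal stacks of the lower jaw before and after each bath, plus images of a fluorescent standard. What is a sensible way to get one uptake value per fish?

Most people would flatten the stack, outline the jaw and subtract the prebath image. That keeps any dye freshly absorbed by skin. In the related zebrafish, calcein enters the dead keratin caps of breeding tubercles on the lower jaw. These patches go dark within a day of shedding and become stainable again 7–14 days later. If hardness affects breeding or shedding, it could appear to affect bone.

Open your stacks in orthogonal view and look for hollow cones above the dentary. Identify them by shape and depth, since brightness cannot distinguish them from mineral. Draw the skin boundary separately in every stack and remove the epidermis before projecting. Then measure a consistent stretch of bone, preferably with no cones overhead.

For each image, subtract mean background from mean bone intensity and divide by the standard's mean. The postbath value minus the prebath value estimates uptake.

The zebrafish pattern and timing may not hold in your species. Examine both sexes under reflected light, and section a few stained jaws to see which tissues hold dye.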